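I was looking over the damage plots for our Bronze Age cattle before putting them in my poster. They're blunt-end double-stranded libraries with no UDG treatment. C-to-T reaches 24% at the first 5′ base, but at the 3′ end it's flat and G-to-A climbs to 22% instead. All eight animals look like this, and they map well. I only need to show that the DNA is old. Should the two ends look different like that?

Yes, that is exactly how blunt-end double-stranded libraries without UDG should look, and 24% and 22% are convincing values for Bronze Age material.

Both signals come from cytosine deaminating to uracil, mostly in single-stranded overhangs. During end repair, 3′ overhangs are removed, taking their damage with them, which is why C-to-T is flat there. The 5′ overhangs are kept and filled in. Their uracils read as T, giving C-to-T at the 5′ end, while the polymerase puts A opposite them, giving G-to-A at the 3′ end of the complementary strand. The two curves should therefore roughly mirror each other, as yours do. Plots with C-to-T at both ends generally come from single-stranded libraries.

For the poster, I would include:

1. Both ends plotted on the same vertical scale, with all eight animals overlaid to show their consistency.
2. A fragment length distribution, since short molecules are supporting evidence of age.
3. A caption such as "Terminal C-to-T (5′, about 24%) and G-to-A (3′, about 22%) substitutions show the cytosine deamination characteristic of ancient DNA in double-stranded libraries without UDG treatment."

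You don't need any more lab work to make that point.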